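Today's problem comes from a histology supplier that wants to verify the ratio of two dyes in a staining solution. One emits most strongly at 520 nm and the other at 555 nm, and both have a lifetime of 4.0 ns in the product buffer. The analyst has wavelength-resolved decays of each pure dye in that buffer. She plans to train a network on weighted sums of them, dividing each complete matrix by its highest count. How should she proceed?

Ask first what tells the dyes apart. When spectra almost coincide and lifetimes differ, a network trained on sums may depend on fine spectral details that fail to carry over to real solutions. In that case we remove the weak channels and set all remaining decays to one height, so that it has to use lifetime.

Here, though, both lifetimes are 4.0 ns. Level those decays and every composition looks essentially alike. The information lies in the 35 nm separation between the bands, which her ordinary scaling preserves.

So she should carry on. She subtracts background, crops the decays from their peaks, and divides each reference by its concentration at matched exposure. She builds M = fP₁ + (1 − f)P₂ from those references, using different replicates and running f from zero to one. Then she divides each M by its highest count, flattens it and trains. Product samples receive the same preprocessing, and a few solutions made up at known ratios tell her how accurate the assay is.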